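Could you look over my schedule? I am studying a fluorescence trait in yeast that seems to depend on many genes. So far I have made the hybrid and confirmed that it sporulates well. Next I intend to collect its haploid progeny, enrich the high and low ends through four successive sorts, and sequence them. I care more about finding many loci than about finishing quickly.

I would trade some of that sorting for two more meioses. Your progeny will inherit long parental segments, within which increasing and decreasing alleles can offset each other. A segment with almost no net effect will barely respond even to four sorts. Additional crossovers make its loci easier both to detect and to tell apart.

Begin by isolating the hybrid's spores, mating them randomly in bulk, and sporulating again. Go through that cycle twice with plenty of cells. Hold off on selection, which could remove alleles merely because of their neighbors.

Next, collect over a million haploids of one mating type and sort roughly 100,000 from each 5% tail, correcting for size. Two further sorts can strengthen weak signals, but cut those first if you fall behind. Sequence the pools, with controls from before and after a sort that disregards fluorescence.

Experience differs among labs, and a trait governed by a few large, unlinked loci will benefit less. Carry a one-meiosis population through the same procedure and see which yields more reproducible peaks.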